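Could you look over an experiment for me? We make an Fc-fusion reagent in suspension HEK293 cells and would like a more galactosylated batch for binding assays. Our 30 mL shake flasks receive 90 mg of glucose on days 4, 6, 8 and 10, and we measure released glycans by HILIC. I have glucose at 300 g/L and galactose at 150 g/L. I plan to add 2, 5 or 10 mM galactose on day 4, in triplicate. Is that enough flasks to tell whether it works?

Triplicates are reasonable, but change the dosing. Each feed supplies about 17 mM glucose, so your single addition would be a small part of the sugar these cells receive. Galactose can look inactive that way and still work when it replaces a substantial share of the glucose. More flasks would only measure the small response more precisely.

1. Hold total sugar at S = 90 mg per feed. For a replaced fraction f, give f × S as galactose and (1 − f) × S as glucose. Record that your fractions are by mass.
2. Set up 10, 21, 42 and 83% replacement, plus glucose-only controls.
3. Divide each mass by its stock concentration. At 42%, you need 37.8 mg of galactose (252 µL) and 52.2 mg of glucose (174 µL).
4. Give the mixture on all four feed days.
5. Follow residual glucose, viability and osmolality. If glucose runs out, lower f, since routine top-ups would alter the ratio you are testing.
6. At harvest, compare galactosylation and titer with the controls. Take the lowest fraction that shifts the glycans enough for your assay while leaving enough protein.
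7. Before scaling up, confirm that condition with your production line in a pH-controlled bioreactor, where the effect may be considerably larger.

This approach rests on limited CHO experience, and results differ among labs, so check it in your HEK293 cells. Add flasks that get the same 252 µL of galactose at every feed along with the full 90 mg of glucose. The existing evidence does not separate the sugar ratio from dose and timing, and these flasks help you do so. If they match the 42% flasks, generous repeated dosing was enough. If they fall short, reducing glucose contributed.

Should you run your original plan and see nothing, record "inactive as a day 4 bolus" and try replacement before giving up on galactose.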